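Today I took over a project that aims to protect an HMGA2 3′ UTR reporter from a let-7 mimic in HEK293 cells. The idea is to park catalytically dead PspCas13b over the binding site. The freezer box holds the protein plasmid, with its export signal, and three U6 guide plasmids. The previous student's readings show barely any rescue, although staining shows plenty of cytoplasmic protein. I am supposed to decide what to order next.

The staining only locates the protein. U6 leaves most guide in the nucleus, so ordering more spacers for that vector could leave me equally stuck. I need capped guides that reach the cytoplasm. I'll order U1 cassettes running from the roughly 400 bp human promoter through +1 adenosine, a 30-nucleotide spacer and the repeat, to the native downstream region and 3′ box. The snRNA body goes entirely, including stem-loop 4 and the Sm site. After validating spacers with active enzyme, I'll compare U1 and U6 rescue using the same dead protein and each promoter's own non-targeting control.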